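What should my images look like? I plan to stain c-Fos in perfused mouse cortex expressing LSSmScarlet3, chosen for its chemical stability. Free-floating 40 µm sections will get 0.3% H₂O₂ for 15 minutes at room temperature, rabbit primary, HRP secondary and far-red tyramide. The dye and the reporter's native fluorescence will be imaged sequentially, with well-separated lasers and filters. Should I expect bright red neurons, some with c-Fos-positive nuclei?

Bleed-through is the usual worry, but sequential imaging with separate lasers and filters should deal with that.

I would look instead at your reliance on a label's general toughness to carry it through one particular chemical. Stability is always stability against something. A molecule that stays folded in harsh solutions can still be vulnerable to oxidation, which is a different kind of attack.

Your reporter is the supposedly tough molecule, and the peroxidase block is the oxidant. Be prepared for good c-Fos nuclei with few or no red neurons, which you might blame on poor expression. If some neurons remain, your c-Fos percentage will describe the strongest expressers. The exact loss in fixed tissue isn't established.

The LSSmScarlet proteins, including variants that withstand acid and guanidinium, can lose all their fluorescence in 0.3% peroxide within 15 minutes. Leave the block out and try a far-red conjugated secondary. If c-Fos needs amplification, develop an unblocked section with tyramide but no HRP conjugate to see whether endogenous activity matters, since good perfusion removes much of it. Keep development short, because tyramide buffer itself contains about 0.0015–0.003% peroxide and survival at that dose is unknown. Before staining the series, image the same neurons before and after the whole procedure at identical settings, and confirm that you can still find the dim ones.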